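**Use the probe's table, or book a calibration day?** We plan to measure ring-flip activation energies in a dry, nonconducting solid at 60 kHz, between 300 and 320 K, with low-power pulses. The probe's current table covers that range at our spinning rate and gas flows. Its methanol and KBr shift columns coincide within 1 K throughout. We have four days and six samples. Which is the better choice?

**Best answer:** Taking a slope against a ready-made axis invites caution, because a method can repeat beautifully while carrying an error that only another method reveals. Near room temperature, KBr T1 can sit about 10 K from the KBr shift reading and inflate a span by half despite matching the set-point steps. Nobody knows why, and labs' results vary, so each probe needs checking against an independent thermometer.

That trap requires a scale resting on one unconfirmed method. Yours rests on two different substances that agree in both absolute temperature and span, under your own running conditions. The check is already in the table.

Use its methanol column, keep the listed spinning rate and flows, and spend all four days on your samples.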